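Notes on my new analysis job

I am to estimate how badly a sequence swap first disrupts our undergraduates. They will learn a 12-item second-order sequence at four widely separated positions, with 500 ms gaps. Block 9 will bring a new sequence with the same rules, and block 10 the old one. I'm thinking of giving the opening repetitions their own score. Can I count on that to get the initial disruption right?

No, I can't. Nobody has validated that score, and so few trials will be noisy and may already contain some adaptation. Still, block averages alone could mislead me. Gaze can start following the new sequence within two or three repetitions or so, and turn back as quickly. If reaction times recover too, I'd underestimate the disruption.

I'll keep the block contrast and plot median correct reaction time per repetition for blocks 8 to 10. If block 9 starts clearly slower, I'll compare its first two repetitions with block 8's first two, check split-half reliability and present both results.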